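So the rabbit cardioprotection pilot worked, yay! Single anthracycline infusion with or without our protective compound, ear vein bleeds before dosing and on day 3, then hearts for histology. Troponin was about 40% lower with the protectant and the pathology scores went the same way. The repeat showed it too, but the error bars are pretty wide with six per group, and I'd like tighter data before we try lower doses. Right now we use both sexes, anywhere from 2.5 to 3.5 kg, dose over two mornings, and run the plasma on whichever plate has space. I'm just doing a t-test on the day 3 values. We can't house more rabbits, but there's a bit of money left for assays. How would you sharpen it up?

I'd start with the analysis, since it's free, and spend the money on extra time points.

1. Analyze log troponin with baseline as a covariate, if measurable. Try it on both existing studies together, with study as a block.
2. Pair rabbits by sex and weight, randomize within pairs, and dose each pair on the same morning. Keep infusion rates identical and include pair in the analysis.
3. Run duplicates with each pair's samples on one plate, plus a pooled plasma control on every plate.
4. Add bleeds on days 1 and 2, if your protocol allows, and prespecify area under the curve as the endpoint, so peak timing matters less.
5. Score the hearts blind.

Lower doses will probably give smaller effects, so test one at a time to preserve group size.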